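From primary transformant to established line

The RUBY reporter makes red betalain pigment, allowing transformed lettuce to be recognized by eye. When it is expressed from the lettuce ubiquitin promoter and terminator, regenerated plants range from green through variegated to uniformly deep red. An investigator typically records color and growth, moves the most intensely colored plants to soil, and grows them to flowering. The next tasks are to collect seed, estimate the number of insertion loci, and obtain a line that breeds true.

Seed yield in this material should be predicted from color. Ordinary lettuce selfs to give a thousand seeds or more, whereas a uniformly deep red transformant gives roughly 0–50, however vigorous it is and however yellow its pollen. Such plants accept wild-type pollen but perform poorly as fathers, which points to male sterility. Selfing only the reddest can therefore lose the lines altogether.

1. Match the cassette to the aim. Reserve lettuce ubiquitin for strong, stable expression. When a marker is enough, use Arabidopsis ubiquitin 10 with the pea RBCS terminator, since the resulting pink plants generally bear seed. Frequent silencing makes 35S unsuitable.

2. Allow for losses. Grow twice as many lines as required, or more, and hold variegated plants in reserve. They normally set seed, and some offspring may be wholly red.

3. Cross from the first open flower. This is the key step for deep red plants, and it requires staggered wild-type sowings made well ahead. Rub donor pollen onto the stigmas, label the treated heads, and harvest in about a fortnight. Untreated heads can self.

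4. Let the count of filled seed determine the space booked. Families will number in the tens even after crossing.

5. Compare each family with expectation. Given k unlinked insertions, the colored proportion is 1 − (1/2)^k for a cross and 1 − (1/4)^k for a self. Around 40–50 cross progeny resolve one locus versus two. Pink seedlings are carriers, variegated ones are recorded separately as probably silenced, and a surplus of green ones calls for genotyping.

6. Verify homozygosity in the following generation. If a single insertion is harmless, the probability of no homozygote among n red selfed offspring is (2/3)^n, which is below 1% at twelve. Strongly expressing lines may need to be propagated as hemizygotes.

The evidence covers few plants and cultivars, and deep red crisphead plants may not even survive transplanting. Monitor survival and fertility whenever the background changes.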